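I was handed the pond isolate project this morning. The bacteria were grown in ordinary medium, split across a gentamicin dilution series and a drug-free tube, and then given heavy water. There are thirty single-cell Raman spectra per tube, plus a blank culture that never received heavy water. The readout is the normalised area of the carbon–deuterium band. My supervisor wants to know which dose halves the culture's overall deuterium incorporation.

Can I just average? That would hide a response if cells moved in opposite directions along one signature, as fingerprint bands can near an inhibitory dose. Here, though, the band starts at essentially zero and only grows as deuterium is incorporated. No cell contributes negative uptake, and overall uptake is the very quantity requested.

I will therefore average the band areas in each tube, subtract the blank, and divide by the blank-corrected drug-free mean. Then I will fit an ordinary dose–response curve and read off where it crosses one half.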